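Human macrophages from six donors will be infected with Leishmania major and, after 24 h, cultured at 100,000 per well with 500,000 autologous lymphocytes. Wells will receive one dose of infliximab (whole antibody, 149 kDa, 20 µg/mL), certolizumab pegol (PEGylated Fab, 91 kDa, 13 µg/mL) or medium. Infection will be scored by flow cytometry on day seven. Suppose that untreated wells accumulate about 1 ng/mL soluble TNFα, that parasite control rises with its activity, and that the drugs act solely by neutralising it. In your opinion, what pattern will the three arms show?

I'll start by converting everything to molar amounts. Infliximab at 20 µg/mL is about 134 nM, giving 270 nM of binding sites. Certolizumab at 13 µg/mL is about 143 nM, with one site per molecule. TNFα at 1 ng/mL is about 20 pM of trimer, or 60 pM of subunits.

Could having half as many sites leave certolizumab wells with meaningfully more active TNFα? Its sites still outnumber the subunits by more than 2,000 to one, against about 4,500 to one for infliximab. Both drugs bind with subnanomolar affinity, so taking a rough dissociation constant of 0.1 nM, I get around 0.1% or less left free. Even a severalfold difference in that remainder amounts to about a picogram per millilitre, which is very unlikely to alter parasite control. Valency would matter only if the dose were a hundred or more times lower.

I also wonder whether a single dose lasts, because the accumulated 1 ng/mL understates total production when cells are consuming the cytokine. But even a hundred times that amount would occupy only about 4% of the certolizumab sites. Both proteins are reasonably stable over six days in culture, and losing half of either would leave an enormous excess. Since I am assuming that they act solely by neutralisation, Fc and PEG effects do not enter the prediction.

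I therefore expect the medium wells to have the lowest percentage of infected macrophages, and both drug arms to be higher by about the same amount. The size of that rise depends on how much parasite control relies on TNFα, which these numbers do not tell me, but I would expect no meaningful difference between infliximab and certolizumab.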